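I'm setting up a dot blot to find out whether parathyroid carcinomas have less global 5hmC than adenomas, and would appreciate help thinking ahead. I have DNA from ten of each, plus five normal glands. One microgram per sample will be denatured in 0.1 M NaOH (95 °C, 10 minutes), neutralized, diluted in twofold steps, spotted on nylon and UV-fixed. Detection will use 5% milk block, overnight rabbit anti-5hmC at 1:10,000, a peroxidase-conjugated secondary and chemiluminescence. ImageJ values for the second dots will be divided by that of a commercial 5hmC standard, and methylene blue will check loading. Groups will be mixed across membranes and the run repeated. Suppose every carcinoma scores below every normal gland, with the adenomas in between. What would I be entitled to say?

The supposed result is a ranking, so the useful test is whether an artefact could put the groups in that order.

Chemiluminescence can saturate, and antibody binding need not be proportional to the 5hmC in a dot. Dividing by one standard does not correct that curvature. However, saturation ordinarily compresses differences while preserving order. To create this separation, the response would have to reverse, as with substrate burnout, and do so across the carcinomas. That is unlikely and would show up as hollow dots or a dilution series that brightens as DNA decreases. Nonlinearity therefore limits claims about fold change, and the twofold steps already show whether the second dots lie in a usable range.

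Unequal loading or retention could mimic loss if carcinoma DNA were consistently underrepresented on the membrane. A deficit large enough to separate the groups completely should generally be visible with methylene blue, while mixing groups across membranes prevents a weak blot from penalizing one diagnosis. With comparable staining, this explanation is also unlikely.

Cell composition matters mainly for interpretation, since normal glands contain fat and stroma, and carcinomas can contain fibrous bands. Adipocytes contribute little DNA for their volume, however, and parathyroid cells should dominate well-chosen samples. Other cells would have to supply much of the DNA or signal to account for the whole pattern.

Provided loading is even and the repeat agrees, the result supports saying that these carcinomas have less global 5hmC per unit DNA than normal glands, with adenomas intermediate. The carcinoma versus adenoma claim should rest on the direct comparison of those ten and ten values, and holds if they are clearly shifted apart. Report the values as relative signal, quoting fold differences only within the linear range. The blot does not establish why 5hmC is lower, whether its loss drives malignancy, or a diagnostic cutoff.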